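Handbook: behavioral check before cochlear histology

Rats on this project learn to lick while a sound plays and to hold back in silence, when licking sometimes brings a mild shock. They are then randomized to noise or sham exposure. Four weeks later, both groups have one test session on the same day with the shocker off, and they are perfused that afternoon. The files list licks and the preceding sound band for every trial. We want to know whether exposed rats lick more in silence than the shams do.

Turning off the shock causes trouble when rats are followed daily for weeks or judged against a cutoff measured under punishment. Suppression fades, and unexposed animals begin to look positive. Those designs need the mild, capped training schedule throughout.

Here there is one session, and the reference is a sham group tested under identical conditions. No repeated testing wears down the response, and any loosening from the delay or the missing shock affects the reference too. Run the shock-free test as planned.

1. Confirm stable training performance before randomization, so that poor learners are not mistaken for affected rats.
2. Match water restriction and handling, and interleave the groups on test day. Thirst and timing both influence licking.
3. Present about 200 sound trials from five bands and 50 silent trials in random order, each lasting eight seconds. Reward every third sound lick and no silent licks, so that the task remains familiar.
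4. Discard stretches without licking that begin on a sound trial. A rat that has stopped working tells you nothing about what it hears.
5. Divide silent licks by silent trials separately for each preceding band, because pooling can hide a change confined to one band.
6. Compare the groups using rats as the replicates, and flag exposed animals above the sham range for that band. Shams may lick more than they did in training, which this comparison already allows for.
7. Compare sound-trial licking, and measure hearing thresholds before perfusion. These checks help identify differences due to motivation or hearing loss.
8. Record flagged rats as showing tinnitus-like behavior at four weeks. One session cannot establish persistence or prove a phantom sound.

Evidence for shock-free testing is limited, so plot every sham's score and treat borderline animals cautiously.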